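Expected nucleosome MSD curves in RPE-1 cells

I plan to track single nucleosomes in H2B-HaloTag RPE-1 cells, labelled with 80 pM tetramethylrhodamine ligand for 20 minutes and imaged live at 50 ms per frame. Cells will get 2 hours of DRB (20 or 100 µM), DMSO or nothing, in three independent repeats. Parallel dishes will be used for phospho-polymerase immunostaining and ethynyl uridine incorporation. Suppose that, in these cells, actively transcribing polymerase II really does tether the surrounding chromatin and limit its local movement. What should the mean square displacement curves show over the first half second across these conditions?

DRB inhibits CDK9 and stops polymerase II from entering productive elongation. Polymerases already elongating continue at roughly 2–4 kb per minute, so two hours clears them from most genes. If they tether chromatin, their loss should let nearby nucleosomes move further. The parallel dishes should show lower Ser2 phosphorylation and ethynyl uridine incorporation, with partial reductions at 20 µM and stronger ones at 100 µM.

Could stopping RNA synthesis change motion through crowding or free magnesium instead? To overturn the prediction, that would have to slow nucleosomes enough to cancel their release. Two hours of DRB depletes nascent and short-lived RNA, but leaves most cellular RNA and the protein and chromatin that dominate nuclear crowding. Any slight loss of crowding would tend to increase motion. Magnesium released from RNA could compact chromatin, but the free ion is buffered by millimolar ATP and other ligands and exchanges with the cytoplasm, so the change should be small. Neither is likely to alter the order of the curves.

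Sparse labelling at 80 pM should resolve single nucleosomes, and 50 ms frames give ten lag times up to 0.5 seconds. Nucleosomes remain part of a polymer even without the tethers, so motion will stay subdiffusive, with an exponent of roughly 0.3–0.5. Localisation error adds a similar offset in each condition. Because the average includes much chromatin that was never being transcribed, the increase should be modest, perhaps tens of percent as a rough estimate.

All four curves should therefore rise and bend towards a shallower slope. Untreated and DMSO curves should overlap at the bottom, 20 µM DRB should lie above them, and 100 µM DRB should be highest, with the gaps clearest towards 0.5 seconds.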